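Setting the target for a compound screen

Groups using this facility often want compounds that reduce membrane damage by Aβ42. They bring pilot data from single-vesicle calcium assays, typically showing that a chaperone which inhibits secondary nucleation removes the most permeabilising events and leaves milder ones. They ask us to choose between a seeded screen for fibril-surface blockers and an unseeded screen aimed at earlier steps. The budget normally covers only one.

Establish where the damaging population comes from before choosing. The chaperone may neutralise primary oligomers after they form, in which case a screen for surface blockers could deliver compounds that reduce only the mild events.

1. Count strong and mild events separately from early lag to plateau, because pooling conceals different origins. A substantial rise before fibrils accumulate suggests primary nucleation.
2. Run a reaction with about 2% seeds and check that little lag remains. This bypasses primary nucleation, so secondary products should prevail.
3. Test a secondary-nucleation inhibitor of unrelated chemistry, since it is less likely to share a neutralising action. Sample each reaction at its own half-time so that delay is not mistaken for depletion.
4. Give the chaperone to aggregates already containing both populations, since blocked formation cannot explain the loss of existing activity.
5. Choose the unseeded screen, reading strong events directly, if they appear early, dwindle with seeding and withstand the second inhibitor. Choose the seeded screen for the opposite pattern, and defer if results conflict.

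The evidence rests on recombinant peptide and synthetic vesicles, so confirm hits in cells.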